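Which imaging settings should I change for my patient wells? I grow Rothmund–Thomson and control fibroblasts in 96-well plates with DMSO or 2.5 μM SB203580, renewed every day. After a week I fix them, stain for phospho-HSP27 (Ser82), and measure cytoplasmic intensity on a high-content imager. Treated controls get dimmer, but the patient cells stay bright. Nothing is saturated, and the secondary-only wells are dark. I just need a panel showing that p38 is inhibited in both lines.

Your imager may be reporting the staining correctly. Rothmund–Thomson fibroblasts can retain their phospho-HSP27 under SB203580 even when p38 is inhibited. The usual route runs from p38 through MK2 to HSP27, but other kinases can reach Ser82 too, and no acquisition setting reveals which enzyme put the phosphate there. Your dim controls validate the stain for that line alone.

Make your panel from a companion western blot for total MK2. It needs to be a separation, because the information is in how the protein migrates, and total MK2 brightness in a well will not give you that.

1. Seed dishes of both lines and give them DMSO or drug on exactly the plate schedule.
2. Lyse them while they are young and still dividing, as senescence alters p38 activation.
3. Prepare a marker for activated MK2 by treating a spare dish with anisomycin at 30 μM for 45 minutes. Include a phosphatase-treated aliquot to show that the slow band is a phosphorylated form and not an isoform.
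4. Run the gel for good resolution at 45–50 kDa, keep the loading control clear of that range, and probe for total MK2.
5. Read the DMSO lanes first. You need two bands there to conclude anything.
6. In the drug lanes, look for loss of the top band with the bottom band retained. That shows p38 has stopped activating its direct substrate. Upper/(upper + lower) is a useful summary, but it has no established pass mark.

A surviving top band calls for a look at your compound and dosing. If it goes while the wells stay bright, the staining is probably MK2-independent, so stay at 2.5 μM. Don't switch to a phospho-p38 stain, since inhibited p38 can still be phosphorylated.

This pattern rests on limited, qualitative blotting. Compare your images with MK2 line by line, and keep the stain as an inhibition assay only where they agree.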